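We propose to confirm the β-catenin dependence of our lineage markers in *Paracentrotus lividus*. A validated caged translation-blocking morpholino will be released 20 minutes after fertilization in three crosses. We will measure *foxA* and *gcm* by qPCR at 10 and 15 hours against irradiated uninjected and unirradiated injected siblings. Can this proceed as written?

Review: Some protein will be made before the block, which matters if a small amount can elicit the whole response. That is probably why bees respond fully to a concentrated odour that they have learnt only weakly. Skeletogenic genes in this urchin have that property: 20 minutes of β-catenin translation gives roughly control levels despite animalization, so showing their dependence requires a block before fertilization.

The markers proposed, however, report endoderm and non-skeletogenic mesoderm, whose activation needs about eight and six hours of translation respectively. Twenty minutes falls far short of either. Proceed with the stated release time and controls, and expect both transcripts to drop more than twofold.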